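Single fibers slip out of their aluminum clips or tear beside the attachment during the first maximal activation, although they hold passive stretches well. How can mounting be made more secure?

Fix the fiber ends with glutaraldehyde before clipping, so the clips grip tough tissue that cannot contract. With a skinned fiber in rigor, apply about 5% glutaraldehyde in 30% glycerol to each end, adding toluidine blue to track its spread. Rinse well and clip over the fixed part.

Inspect the failures too. An empty clip means slippage, so grip a longer piece or add a dab of shellac in ethanol. A remaining stump suggests crushing, a burr or misalignment, so fold smooth clips gently and align both hooks with the fiber.

Activate briefly at 10 to 15 °C, after a low-EGTA preactivating solution so that force develops evenly. If clips still fail, tie the ends to pins with 10-0 nylon, and try a fresher batch of fibers.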